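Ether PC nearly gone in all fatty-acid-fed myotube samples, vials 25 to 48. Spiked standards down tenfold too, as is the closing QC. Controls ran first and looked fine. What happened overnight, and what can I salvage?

Most likely the LC-MS lost sensitivity during the run, and your extracts are fine. Fatty acid feeding can't lower the closing QC biologically, so this isn't evidence of ether PC depletion. My first suspect is a fouled source or partly blocked spray needle, perhaps helped by triglycerides from the fed samples accumulating on the column and suppressing later injections. Next come a leak or mobile phase problem, then poor autosampler pickup.

Recap the vials and put them at -80°C, then plot raw standard areas against injection order and check the pressure traces. A gradual decline suggests fouling, while a sudden step suggests a blockage or injection fault. Shifted retention times point to the LC, so check solvent levels, fittings and whether peaks have left their acquisition windows.

Next, infuse fresh standard directly. If it's weak, clean the source and clear or replace the needle. If it's normal, wash the column with isopropanol-rich solvent, purge the injector and inject a fresh QC. Once that matches the opening QC, try one control, one fed sample and another QC. If standards are low only in the fed sample, you also have suppression or poor extraction recovery. A fivefold dilution should improve the dilution-corrected response if it's suppression.

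You can probably salvage the whole experiment by rerunning all 48 in random order, with a pooled QC every six to eight injections and a longer wash at the end of each gradient. Include the controls, because treatment and run order were completely confounded. Any evaporated extracts can be dried under nitrogen and redissolved, since the spiked standards correct for volume.

If no extract or spare cells remain, the control data are usable as far as their standards held steady. In fed samples, ratios to a class-matched standard give provisional values for peaks still above the quantification limit. Report the rest as not quantifiable, never as zero, and repeat the feeding before drawing conclusions about ether PC.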